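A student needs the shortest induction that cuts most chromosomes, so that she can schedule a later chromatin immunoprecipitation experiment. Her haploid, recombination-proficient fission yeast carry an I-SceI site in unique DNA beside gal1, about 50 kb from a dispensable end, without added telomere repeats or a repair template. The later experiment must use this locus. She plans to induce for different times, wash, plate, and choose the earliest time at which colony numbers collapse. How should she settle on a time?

**1. How do these colony counts arise?**

Colonies come from uncut cells and from cut cells that recover. At this locus nearly all cut cells recover, losing about 20 kb inward and joining a DUF999 repeat to another copy. This recombination is thought to be what saves them.

**2. What would her plan lead her to do?**

She would wait for a collapse that never comes, even with efficient cutting. She might then discard a good strain, or induce for so long that she misses the early events she wants to study. Survival does report cutting at lys1, but she needs the timing beside gal1.

**3. What should she measure?**

She should collect DNA before induction and at each time, and measure cutting by Southern blot. For a plate readout, she can place hph+ immediately distal to the cut, induce without selection, and replica-plate colonies onto 100 μg/ml hygromycin alongside a no-enzyme control, calibrating marker loss against the blot. A marker beyond the distal repeat could be retained and hide cutting. She should schedule her experiment for the earliest time at which the blot shows most sites cut.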